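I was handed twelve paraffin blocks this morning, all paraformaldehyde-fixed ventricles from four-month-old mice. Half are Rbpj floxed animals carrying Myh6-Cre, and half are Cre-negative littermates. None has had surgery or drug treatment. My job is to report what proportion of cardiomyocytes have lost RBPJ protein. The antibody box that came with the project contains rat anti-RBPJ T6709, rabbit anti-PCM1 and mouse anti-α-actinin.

What catches my eye is the pairing of T6709 with hearts that have never been stressed. Its staining tracks Notch activation, and resting adult myocardium has little of that despite containing RBPJ. My littermates would probably look like knockouts, and counting negative nuclei would exaggerate deletion. I cannot count on amplification to rescue that.

I will therefore order a total-RBPJ antibody, Cell Signaling's rabbit monoclonal D10A4, which may be listed under RBPSUH. That makes our rabbit PCM1 awkward, since it would need direct conjugation or validated sequential staining. I will use the mouse α-actinin, with wheat germ agglutinin and DAPI to help me decide which cell owns each nucleus.

After dewaxing, I will heat-retrieve at pH 9, block in 5% BSA and leave the primaries on overnight at 4°C. D10A4 will start at 1:300, moving toward 1:2,000 if I amplify. Fluorescent or peroxidase-conjugated secondaries then go on for an hour at room temperature. I will keep whichever condition best distinguishes myocyte nuclei in the two genotypes.

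Before counting, I want clear nuclear and faint cytoplasmic signal in littermates, plus positive non-myocytes in the knockouts. If the littermates are blank, I will check which clone went on the slide before adjusting detection. The number to report is 1 − (positive fraction of knockout myocyte nuclei ÷ positive fraction of control myocyte nuclei).

The case for this clone difference is qualitative and comes mostly from chromogenic staining. Its molecular basis is unsettled, and labs do not all see the same thing. I will check by putting both clones on neighboring littermate sections in my pilot, with an injured heart section, if I can borrow one, to show that our T6709 works.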